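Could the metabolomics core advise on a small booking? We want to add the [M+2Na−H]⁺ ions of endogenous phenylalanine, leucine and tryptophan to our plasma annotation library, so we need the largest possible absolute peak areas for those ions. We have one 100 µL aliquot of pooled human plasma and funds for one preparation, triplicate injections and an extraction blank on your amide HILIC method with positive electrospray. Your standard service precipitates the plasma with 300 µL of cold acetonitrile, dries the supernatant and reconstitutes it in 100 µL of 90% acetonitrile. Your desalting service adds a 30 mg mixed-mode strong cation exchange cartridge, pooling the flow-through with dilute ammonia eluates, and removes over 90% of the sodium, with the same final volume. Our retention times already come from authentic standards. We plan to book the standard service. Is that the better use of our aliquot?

Each of your target ions carries two sodium atoms, so its intensity depends on both the amino acid recovered and the sodium present as it sprays. Plasma is about 140 mM in sodium, so your aliquot holds roughly 14 µmol, against perhaps 5 to 15 nmol of each amino acid. That is about a thousandfold excess, and removing 90% could still leave a hundredfold.

At first that makes me wonder whether desalting would relieve suppression while leaving ample sodium for adducts. But those ratios describe the vial. The amide column separates much of the sodium into its own band, and your compounds see only what overlaps them, plus background from the solvents and glassware. The doubly sodiated form must also compete with protonation in a mobile phase that usually contains millimolar ammonium or acid. I would therefore expect sodium to be limiting at the source, and removing it to shift signal towards the protonated ions. That helps most clients, but works against you.

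Could the standard extract be salty enough to suppress even the adducts? It could if a peak sits in the heart of the sodium band. However, the aliquot contains around 0.8 mg of salt, and much of that is unlikely to redissolve in a solvent containing only 10 µL of water. This limits the load on the column and probably narrows the difference between the services. For desalting to win, the relief from suppression would have to outweigh both the smaller adduct fraction and any cartridge losses, which seems unlikely.

The cartridge offers no gain in concentration either, since both services finish at 100 µL. That volume easily covers three injections of a few microlitres, each carrying up to a few hundred picomoles of each amino acid, so even a minor adduct has a reasonable chance of being measurable. Cleaner spectra might help with identification, but you already have retention times from authentic standards, and the extraction blank will reveal background at those masses.

I am fairly confident that the standard service is the better use of your aliquot, though I cannot predict the size of the advantage. Go ahead and book it as planned.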